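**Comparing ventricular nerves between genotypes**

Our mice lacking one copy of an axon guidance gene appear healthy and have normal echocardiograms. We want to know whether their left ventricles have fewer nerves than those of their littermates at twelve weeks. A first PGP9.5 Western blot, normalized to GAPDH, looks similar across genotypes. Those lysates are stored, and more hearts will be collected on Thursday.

1. Fix tissue for sections before lysing anything. Most PGP9.5 (UCHL1) in healthy mouse ventricle comes from cardiomyocytes, so the blot cannot measure innervation. If nerves supply a fifth, losing half of them lowers the band by just a tenth, whatever the loading control.
2. Match region, depth and orientation, because nerve density varies across the wall.
3. Label PGP9.5 together with troponin T to outline muscle and tyrosine hydroxylase to confirm sympathetic fibers independently.
4. Mask only fiber-shaped profiles outside myocytes, setting thresholds against muscle staining in both genotypes. Inspect the masks, since any included muscle brings the error back.
5. Calculate fiber area over myocardial area, average within each mouse, and divide by the littermate mean. Include myocyte size, as larger cells dilute density.
6. Blot the stored lysates for tyrosine hydroxylase against total protein. Call this sympathetic marker abundance, because expression per fiber can vary. Label the earlier blot as total myocardial UCHL1.

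The exact neuronal share is poorly established. Denervated or cell-specific knockout tissue would let you check it in our strain.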